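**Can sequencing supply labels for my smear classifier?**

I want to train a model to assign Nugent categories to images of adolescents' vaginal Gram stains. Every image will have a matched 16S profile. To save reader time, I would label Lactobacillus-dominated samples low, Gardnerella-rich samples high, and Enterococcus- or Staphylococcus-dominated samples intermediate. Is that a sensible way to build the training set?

**Best answer:** Have the Enterococcus and Staphylococcus slides scored by someone blind to the sequencing. In nonpregnant, reproductive-age US women, these communities often score 0–3, conceivably because a few percent of lactobacilli still show up under the microscope. Your rule risks teaching the model that low-scoring images are intermediate. Adolescents could differ, so tabulate the two groups separately, one slide per participant, and check your other label rules too. Group frequencies cannot tell you an individual image's score. Train on the reader's labels for these two groups, and exclude any that remain unread.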